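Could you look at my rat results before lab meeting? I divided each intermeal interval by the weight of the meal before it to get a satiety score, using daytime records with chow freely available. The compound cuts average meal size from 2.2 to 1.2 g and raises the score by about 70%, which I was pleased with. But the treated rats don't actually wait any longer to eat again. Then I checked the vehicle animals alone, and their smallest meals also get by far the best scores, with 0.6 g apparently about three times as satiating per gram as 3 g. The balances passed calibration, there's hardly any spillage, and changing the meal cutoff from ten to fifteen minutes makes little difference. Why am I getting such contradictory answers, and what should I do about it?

The contradiction comes from the ratio. It assumes the interval is proportional to meal size, but the pause also reflects food left from earlier meals and a baseline wait, especially in daytime when rats sleep. Small meals get credit for both and score well automatically.

Your vehicle figures show this: five times the food buys only about 1.7 times the wait. A straight line through those points predicts that shrinking meals from 2.2 to 1.2 g would raise the score by roughly 50% without any drug, which is much of your 70%.

1. Estimate gut fullness x through each record, nights included. Start at zero after a long pause, add each meal's grams, and reduce x over each gap to max(0, √x − k × gap/2)². Use one k, whichever best predicts held-out vehicle intervals, and repeat at 0.5 and 1.5 times that.
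2. Plot daytime intervals against end-of-meal fullness and fit `interval ~ fullness * treatment + (1 | rat)`. Compare slopes (extra delay per gram) and pauses where fullness overlaps. Longer treated pauses suggest greater satiety or slower emptying, which only measuring emptying can separate.
3. If overlap is poor or the result is borderline, give both groups the same small meal, about 1 g, after a few hours without food, and time the next one. Dark onset reduces interference from sleep.

For lab meeting, drop the score and show size, interval and total intake separately. You can say that the compound cuts meal size by about 45% without a detectable change in the pause, consistent with earlier satiation if malaise is excluded. Whether it also prolongs satiety is still open.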